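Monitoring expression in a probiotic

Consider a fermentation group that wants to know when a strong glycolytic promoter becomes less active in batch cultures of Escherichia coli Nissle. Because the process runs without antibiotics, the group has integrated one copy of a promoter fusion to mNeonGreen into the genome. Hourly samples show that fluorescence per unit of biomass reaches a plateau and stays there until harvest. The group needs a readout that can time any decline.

Fuse the reporter to ASV, the slowest of the three common ssrA degradation tags. Untagged protein lingers after transcription falls, whereas mNeonGreen with ASV can be expected to have a half-life near an hour while retaining over half its brightness.

The intermediate tag, AAV, looks more attractive in published tables, but those values largely describe GFP made from plasmids. A single gene copy supplies much less protein, and AAV can leave no detectable signal even with a strong promoter, probably because degradation outruns maturation. In addition, mNeonGreen is unusually sensitive to tagging.

To validate the reporter, use a host with functional ClpXP protease and compare tagged and untagged insertions at the same locus with nonfluorescent cells. Treat sensitive cultures with chloramphenicol and spectinomycin, then read at ten-minute intervals for three hours. Subtract background, normalize to optical density, and find when the tagged-to-untagged ratio halves.

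The evidence for this choice is narrow, and laboratories report mixed results. Repeat the measurement in each relevant growth phase and verify a known shutoff before interpreting a fermentation.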